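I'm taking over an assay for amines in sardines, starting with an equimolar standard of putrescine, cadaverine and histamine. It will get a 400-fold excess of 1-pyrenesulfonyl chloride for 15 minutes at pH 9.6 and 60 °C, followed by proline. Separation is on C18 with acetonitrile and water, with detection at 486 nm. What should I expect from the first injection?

Incomplete labelling is the obvious worry, but that much reagent under those conditions should take care of it. What interests me more is that one treatment is being applied to structurally unlike molecules. The odd member of a set may have reactions available that the others lack. In peptide synthesis, ordinary activation can split an unusual sulfonyl-containing fragment, possibly because one nitrogen loses its proton, while the colour test still announces complete coupling.

My odd member is histamine, the only one with a ring. Complete reaction needn't mean a single product, and if I looked for just three peaks I'd write off real histamine as dirt or include it in cadaverine.

I should be ready for five. With this label the linear amines give one each, whereas histamine can give three, all excimer-emitting and equal in doubly labelled mass. Rough guides are 16.5, 19 and 24.6 minutes, with cadaverine at 24.1, though my column will differ. I'll inject each amine separately, plus a blank, to find them all. Then I'll open that last gap to a resolution of at least 1.5 and total the histamine areas in every standard and sample.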